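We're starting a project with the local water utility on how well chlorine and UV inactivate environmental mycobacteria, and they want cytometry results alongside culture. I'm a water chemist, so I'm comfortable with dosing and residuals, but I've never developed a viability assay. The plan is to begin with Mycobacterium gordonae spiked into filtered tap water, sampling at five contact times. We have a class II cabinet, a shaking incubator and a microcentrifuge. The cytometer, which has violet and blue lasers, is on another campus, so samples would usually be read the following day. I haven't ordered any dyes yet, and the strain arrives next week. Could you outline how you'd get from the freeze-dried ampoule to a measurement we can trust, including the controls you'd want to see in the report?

I'd use SYBR Green I with propidium iodide (blue laser), validated against culture. It detects membrane damage, so it underestimates chlorine inactivation and largely misses UV killing. Tell the utility early.

Revive in Middlebrook 7H9/ADC and on 7H10/OADC at the supplier's recommended temperature, allowing two to three weeks, then freeze stocks. Wash log-phase cells, disperse clumps and spike dechlorinated water at about 100,000 per ml. Measure residuals, quench with thiosulfate and plate immediately.

Refrigerate cytometry samples unfixed, then stain before reading, starting with 1× SYBR and 6 µM propidium iodide for 15 minutes at 37°C. Compare same-day and overnight readings first. If they differ, try staining with calcein violet-AM and Sytox green at sampling, then pelleting and fixing in 4% formaldehyde. Both stains survive fixation in M. tuberculosis, but repeat the overnight check for your samples.

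Report counts and log reductions from three independent runs, with water blanks, unstained, single-stained, untreated, quench-only and heat-killed controls, live/dead mixtures and detection limits.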